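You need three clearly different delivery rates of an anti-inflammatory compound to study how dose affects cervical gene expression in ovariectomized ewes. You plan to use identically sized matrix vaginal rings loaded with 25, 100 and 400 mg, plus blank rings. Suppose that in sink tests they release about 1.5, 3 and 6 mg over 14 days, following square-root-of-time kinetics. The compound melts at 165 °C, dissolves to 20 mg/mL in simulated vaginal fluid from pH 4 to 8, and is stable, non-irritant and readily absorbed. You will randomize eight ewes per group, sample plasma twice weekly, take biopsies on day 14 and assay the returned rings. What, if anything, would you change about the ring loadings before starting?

Your loadings span sixteenfold, while release spans only fourfold. That is what a matrix containing dispersed solid drug should do, since cumulative release scales roughly with the square root of loading. The fourfold loading steps have already allowed for this and give you twofold steps in delivery.

What matters next is whether those steps survive the move from a sink bath to a ewe, where there is little fluid and little stirring. A poorly soluble compound could saturate the film around the ring, making all three loadings deliver at nearly the same rate. Here, though, the highest ring averages about 0.4 mg a day, and a single milliliter of fluid can dissolve 20 mg. Even the faster first day, at about 1.6 mg, is far below that, and ready absorption keeps removing drug. Diffusion through the matrix should remain the limiting step.

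Ovariectomy may reduce secretions and shift pH, but the solubility margin is large and holds from pH 4 to 8. A thinner epithelium could affect uptake, although it will be shared across the randomized groups. The high melting point gives little reason to expect liquid drug migrating through the ring, and stability and lack of irritation make degradation or dose-related tissue damage unlikely explanations for expression differences. Identically sized blanks cover the physical effect of wearing a ring.

Exhaustion is no concern either, because the rings lose only about 6%, 3% and 1.5% of their contents. Rates will decline to roughly 0.05, 0.11 and 0.21 mg a day at biopsy, but their ratios should hold throughout.

I would change nothing and start with 25, 100 and 400 mg plus blanks. My one precaution is to read the returned-ring assays alongside the plasma results, because a 1.5% loss from the highest loading could disappear within assay error. I am confident you will get three distinct delivery rates, while whether cervical genes respond differently across them is what the experiment will tell you.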